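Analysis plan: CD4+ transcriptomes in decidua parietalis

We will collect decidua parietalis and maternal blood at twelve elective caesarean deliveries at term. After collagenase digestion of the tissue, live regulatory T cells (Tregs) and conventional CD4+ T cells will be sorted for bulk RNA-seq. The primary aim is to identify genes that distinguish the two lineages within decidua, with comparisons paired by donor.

Decidual Tregs will be defined as CD25-high CD26-low, whatever their CD127 level. A CD127-low requirement would discard genuine Tregs in this tissue and could distort the profile of those remaining.

The comparator will span CD25-low/intermediate cells, separated from the Treg gate by a gap. PD-1, TIGIT and CD127 will only be recorded. Expression data suggest that PD-1-high FOXP3-negative cells are conventional effectors, and a comparator stripped of them could make shared activation genes appear Treg-specific. Blood will retain CD25-high CD127-low Treg and CD25-low CD127-positive conventional gates.

Because support is limited and varies between laboratories, a pilot will compare CD26 and CD127 gating across several donors. Identically digested aliquots will be surface-stained, fixed, and stained for FOXP3 and Helios. Boundaries will balance two quantities:

- Purity is gated double-positive cells divided by all gated cells.
- Recovery is gated double-positive cells divided by all double-positive CD4+ cells.

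Both sorted fractions will be checked with the same stain. Interpretation will allow for roughly a fifth of the Treg fraction not being double-positive, and will make no claim about suppressive function.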